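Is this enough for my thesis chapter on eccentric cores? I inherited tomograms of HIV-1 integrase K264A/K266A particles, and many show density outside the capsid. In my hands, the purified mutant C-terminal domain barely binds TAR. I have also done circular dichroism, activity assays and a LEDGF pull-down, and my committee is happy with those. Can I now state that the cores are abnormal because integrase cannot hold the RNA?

Not yet. Those lysines also support binding to INI1/SMARCB1, which none of your controls examines. Your mutant, like R269A/K273A, reduces INI1 and RNA binding roughly equally. Compare TAR with INI1 residues 183–304 in parallel, subsaturating assays at about 100 mM NaCl, subtracting background and normalising to wild type. Add a full-length pull-down, since the evidence for your mutant comes only from the isolated domain. If both interactions drop, write that a surface shared by RNA and INI1 matters for maturation. Your tomograms cannot say which partner is responsible.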